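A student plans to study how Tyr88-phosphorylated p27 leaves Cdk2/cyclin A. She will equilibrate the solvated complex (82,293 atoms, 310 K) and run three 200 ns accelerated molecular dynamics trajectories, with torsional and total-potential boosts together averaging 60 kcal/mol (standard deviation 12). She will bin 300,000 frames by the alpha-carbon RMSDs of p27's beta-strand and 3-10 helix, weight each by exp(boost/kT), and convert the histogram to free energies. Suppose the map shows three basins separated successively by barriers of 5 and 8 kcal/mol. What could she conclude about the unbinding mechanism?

I'll start by comparing the boost with kT, about 0.62 kcal/mol. The mean cancels on normalization, but the standard deviation is nearly 20 kT, so a frame one deviation above average gains a weight of roughly 300 million. For approximately Gaussian boosts, just a handful of the 300,000 frames will carry nearly all the weight.

Each bin's free energy is then essentially set by its largest boost. I estimate that this maximum fluctuates by roughly 4 to 5 kcal/mol, comparable to both barriers and larger than their 3 kcal/mol difference. It also grows with occupancy: bins with 100 and 10,000 independent frames have expected maxima roughly 16 kcal/mol apart. That can readily create basins and reorder barriers.

I also doubt that 600 ns provides the repeated detachment and rebinding needed for equilibrium populations, although the reweighting already fails without that problem.

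I don't think she could conclude that there are three states, two steps or a rate-limiting second step. The trajectories can suggest an order of release under the bias, if it recurs in all three. For barriers, she should use umbrella sampling along contact or separation coordinates, with convergence checks. Cumulant reweighting is unlikely to rescue boosts this broad.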